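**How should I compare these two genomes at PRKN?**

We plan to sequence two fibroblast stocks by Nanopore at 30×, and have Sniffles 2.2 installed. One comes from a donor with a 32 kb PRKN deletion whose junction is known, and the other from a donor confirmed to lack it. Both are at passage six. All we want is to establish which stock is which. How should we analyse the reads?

**Best answer**

You will be relying on a filtered list, and filters can drop real cases that fit their expectations poorly. Above 50 kb, Sniffles applies a depth test that can hide a large deletion while reporting a smaller one on the other allele. That matters when someone takes one call for a complete genotype.

Either donor could have such a hidden variant, but it wouldn't change whose cells these are. Your answer rests on the presence of one known junction. Align both samples, run Sniffles with its defaults, and assign the stock with the matching 32 kb call to the first donor.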